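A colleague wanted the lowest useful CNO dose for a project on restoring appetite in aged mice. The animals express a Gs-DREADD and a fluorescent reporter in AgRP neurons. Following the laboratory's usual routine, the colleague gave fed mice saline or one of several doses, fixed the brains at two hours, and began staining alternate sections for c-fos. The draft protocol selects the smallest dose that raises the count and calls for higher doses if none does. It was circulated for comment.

A dose-response curve from histology arises only if the chosen marker follows the receptor's signal. In AgRP neurons, c-fos follows Gq activation well. Gs activation can instead phosphorylate CREB and stimulate eating for days while leaving c-fos apparently untouched, despite CREB's role in Fos transcription. This protocol could therefore climb past an effective dose towards doses with off-target effects.

The remaining sections should be stained for phosphorylated CREB (pCREB). Express double-positive cells as a percentage of reporter cells in each animal, and plot that against dose. Shortlist the lowest dose that clearly exceeds saline, and use its pCREB difference and variability to size a confirmation cohort. That cohort should include 1 mg/kg intraperitoneal CNO as a reference, reporter-only animals given CNO, and a staining control fasted for 20 hours. In separate mice, weigh food over 72 hours to confirm that the dose improves intake.

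Support for this marker pattern is modest and does not span doses or ages. Finishing the c-fos counts is a worthwhile check, but a flat curve gives no reason to escalate.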